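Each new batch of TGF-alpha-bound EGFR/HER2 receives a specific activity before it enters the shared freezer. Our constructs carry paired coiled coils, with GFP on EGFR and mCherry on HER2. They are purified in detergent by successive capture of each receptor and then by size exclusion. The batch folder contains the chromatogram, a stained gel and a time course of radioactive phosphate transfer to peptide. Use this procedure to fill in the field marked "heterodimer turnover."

1. Determine the subunit ratio of the assayed pool before entering any rate. Calibrate both fluorescence channels against standards and calculate R = EGFR/HER2 in moles. Ligand-bound EGFR homodimers can survive this whole purification, possibly as half the material, while the chromatogram and gel appear satisfactory. That estimate has narrow support and cannot replace a batch measurement.

2. Record the heterodimer fraction as f = 2/(R + 1). This holds only when heterodimers and EGFR homodimers account for all the protein. Read individual fractions as well, because a changing ratio reveals overlapping species.

3. For new constructs, run fluorescence-detection size exclusion with ligand and coils each present and absent. Easy EGFR self-pairing alongside tether-dependent HER2 pairing warns of strong competition.

4. Obtain an approximate second estimate by cryo-EM. Tilt relative to the micelle suggests a heterodimer, whereas an upright ectodomain suggests a homodimer. Count before cleanup, since discarding classes distorts the proportions.

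5. Run a matched EGFR homodimer time course, because its contribution must be subtracted. Using rates per dimer, enter [k_batch − (1 − f) × k_homodimer]/f, with an error that includes the uncertainty in f.

6. Compare this with a preparation whose EGFR dimerization arm, precursor residues 266–281, is replaced by a flexible linker. The change undermines homodimers but leaves HER2 association and phosphorylation intact, so it checks the subtraction's untested assumption of independent activities. Include HER2 with residues 270–285 replaced as the heterodimer-impaired control. Repeat step 1 on both, because neither is an established reagent for purified kinetics.

7. Mark the value "tethered, in detergent," since these receptors meet only briefly in cells. If R is missing, leave the field empty and record "batch activity, homodimer contribution undetermined." Do not call that activity a minimum, because faster homodimers would put it above the true heterodimer rate.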